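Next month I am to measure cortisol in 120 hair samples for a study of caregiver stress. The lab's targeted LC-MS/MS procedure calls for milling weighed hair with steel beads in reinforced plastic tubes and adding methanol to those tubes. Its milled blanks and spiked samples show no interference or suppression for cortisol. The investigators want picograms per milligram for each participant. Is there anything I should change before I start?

Adding methanol to the milling tube does bring in extra contamination. In untargeted hair profiling, that can make the blank filter throw out real metabolites, and there I would move the dry powder to a clean tube and weigh it first. Here I have one analyte, and the milled blanks and spikes already show that the background neither interferes with it nor suppresses it. A transfer would only cost me powder. I'll extract in the milling tubes as written and report cortisol against the mass of hair I put in.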